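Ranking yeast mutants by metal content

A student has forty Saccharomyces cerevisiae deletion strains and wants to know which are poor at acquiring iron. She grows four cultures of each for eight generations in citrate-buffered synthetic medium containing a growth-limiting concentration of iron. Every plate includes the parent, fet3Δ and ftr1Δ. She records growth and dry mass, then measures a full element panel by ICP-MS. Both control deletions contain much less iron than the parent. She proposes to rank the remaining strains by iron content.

The medium is short of iron, and that decides the analysis. Iron content can mislead in nutrient-sufficient cultures, where uptake mutants may keep Fe, Cu, Co, Mn and Zn normal and show only raised molybdenum. There one selects for high Mo as well as low Fe or Cu, reading high Mo first as possible iron deficiency, including that from poor copper supply, and second as mitochondrial trouble. Even there, the Mo-only pattern depends on a single screen and needs checking with known mutants.

These cells have no ample supply from which to make up a shortfall. They depend on high-affinity uptake, and the controls confirm that losing it lowers their iron. Mo cannot be assumed to report anything in buffered, iron-poor medium. The student should therefore proceed as she proposed.

1. Check that iron in the digests is well above the process blanks and that all pellets received the same washes.

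2. Divide iron by dry mass and correct for plate differences using the parent cultures.

3. Combine the replicates and calculate Z = (strain value − parent median) / robust standard deviation. The denominator can be estimated as 1.4826 times the median absolute deviation of the parent values.

4. Rank from the lowest iron upward. Begin with a cutoff near −3.5, and adjust it to recover the controls at an acceptable false discovery rate.

5. Examine growth and copper beside the ranking. A starved strain may make less biomass as well as contain less iron, and low copper suggests that the iron defect is secondary to copper supply.

6. Retest candidates from fresh colonies. Ask whether added iron or copper restores growth, and whether returning the deleted gene restores iron content.

Strains with reproducibly low iron are sound candidates for an acquisition defect, which a direct uptake assay can then confirm.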